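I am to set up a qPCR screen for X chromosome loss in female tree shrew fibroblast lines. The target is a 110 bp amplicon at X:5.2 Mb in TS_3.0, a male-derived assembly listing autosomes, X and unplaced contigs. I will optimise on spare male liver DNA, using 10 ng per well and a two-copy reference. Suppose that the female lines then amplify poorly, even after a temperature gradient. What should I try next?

My instinct would be to move the primers a few kilobases. But both pairs would rest on the same chromosome label, and the animal behind that label had a chromosome that the assembly doesn't list. Leaving a source off the list doesn't remove its sequence from the data. Its pieces can be left loose or joined to something else, whose name they then carry.

The unlisted source here is the Y. Reasoning alone can't tell me where it went, but in TS_3.0, X at about 4.54–6.14 Mb has male-only coverage, as does the first 3.1 Mb of chromosome 26. My target is inside that X block, so normal females probably have no copies. I could spend weeks redesigning sound primers, or report the loss of something that these cells never had.

So my next step is to measure linkage. I'll get DNA reads from about three animals of each sex, normalise each to its autosomal depth, and plot local windows, keeping sites with no coverage. A whole-X average would hide the block. Wherever female depth is below about 30% of male depth, I'll mark candidate Y and confirm by PCR on tissue DNA from both sexes, expecting product only in males, with Sry as a control. Some real Y misses that cutoff, so merely escaping it won't qualify a replacement. I'll put the new target where females have twice the male depth, and the reference where the sexes match.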